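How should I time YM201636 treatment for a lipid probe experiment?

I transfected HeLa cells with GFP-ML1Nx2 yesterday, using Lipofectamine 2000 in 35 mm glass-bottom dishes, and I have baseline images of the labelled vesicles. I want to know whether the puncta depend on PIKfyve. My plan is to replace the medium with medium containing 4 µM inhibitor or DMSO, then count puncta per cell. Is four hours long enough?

Wash each dish at least three times with complete medium before adding the drug. Four hours at 4 µM can nearly eliminate these puncta, but YM201636 can readily precipitate with transfection reagents, and your single medium change leaves residue behind. Surviving puncta could then just reflect underdosing. Waiting overnight has not been shown to prevent this.

Warm at least 8 mL of medium per dish, and dilute the inhibitor in a portion that has never touched Lipofectamine. Aspirate the dish, gently add 2 mL of drug-free medium, rock, and aspirate again. Complete three rounds without letting the cells dry, including for the DMSO dishes, then dose and start your timer.

Look for particles after dosing and before imaging, using the transfected DMSO dish for comparison. Also compare vacuolation in drug-treated mock-transfected and untransfected cells, washed identically. Particles or a weaker mock response call for more washes before more drug. Vacuoles alone cannot confirm full delivery, since even 100 nM causes some.

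Three washes is a precaution based on bench observation. Bear in mind, too, that ML1Nx2's specificity is disputed.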